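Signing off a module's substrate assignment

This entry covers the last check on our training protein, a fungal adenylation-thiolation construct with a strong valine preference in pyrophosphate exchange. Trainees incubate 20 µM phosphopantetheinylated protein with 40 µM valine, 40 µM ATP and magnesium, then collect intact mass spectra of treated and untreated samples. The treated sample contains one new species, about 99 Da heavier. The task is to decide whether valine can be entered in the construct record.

The added mass comes from amino acid joining the carrier's thiol with loss of water.

1. Check the proportions, because excess substrate lets some modules attach several residues, obscuring single loading. Here valine and ATP are already at two equivalents and only one adduct appears, so no repeat is needed.
2. Calculate the ordinary shift to identify the adduct. Valine gives 117.15 − 18.01 = 99.14 Da, matching one residue.
3. Record valine as confirmed. Hydroxylamine trapping serves domains that show nothing in exchange, and this one responded clearly.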